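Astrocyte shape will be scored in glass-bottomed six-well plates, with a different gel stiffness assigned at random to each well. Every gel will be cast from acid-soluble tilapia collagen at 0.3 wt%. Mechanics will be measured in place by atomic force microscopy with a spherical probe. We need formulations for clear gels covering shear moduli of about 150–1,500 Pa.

We will gel the collagen without neutralizing buffer, using 22–100 mM EDC and a constant NHS:EDC molar ratio of 0.1. The familiar 0.5 would make stiffness steps irregular, whichever instrument measures them. At 0.1, stiffness increases steadily and then plateaus, although 10 mM EDC cannot give a stable gel. Because this window comes from one laboratory's rheometry, we will first indent washed gels made at 22, 50 and 100 mM, estimate shear modulus as one third of Young's modulus, and interpolate between adjacent doses.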